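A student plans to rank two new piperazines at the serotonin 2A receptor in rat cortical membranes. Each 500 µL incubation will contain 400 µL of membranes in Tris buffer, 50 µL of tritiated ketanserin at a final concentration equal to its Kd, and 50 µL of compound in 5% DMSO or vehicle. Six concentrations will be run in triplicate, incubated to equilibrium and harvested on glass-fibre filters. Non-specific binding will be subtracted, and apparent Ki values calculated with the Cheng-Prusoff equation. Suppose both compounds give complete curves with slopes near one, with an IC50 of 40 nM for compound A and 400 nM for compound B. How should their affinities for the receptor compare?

I'll start with the solvent, since DMSO can perturb membranes and binding at concentrations of a few percent. Here 50 µL of 5% goes into 500 µL, so the receptors see only 0.5%. That is ordinarily well tolerated, and it is the same for both compounds and the matched vehicle. Even a slight shift in ketanserin's Kd would change both calculated Ki values by the same factor, so I can't get a tenfold difference from it.

Next I think about the tubes, membranes and filters. Lipophilic amines can stick to plastic or partition into lipid, lowering their free concentration. To create this gap between equally potent compounds, though, B's free fraction would have to be a tenth of A's, and nothing given suggests so large a disparity. Smaller losses are already allowed for in calling the values apparent. The glass fibre meets the mixture only after equilibrium, and radioligand sticking to it is largely removed by the non-specific subtraction.

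Then there is the label itself. Ketanserin also binds some other sites, including α1 adrenoceptors, and cortex contains these. At its serotonin 2A Kd, however, that receptor should dominate specific cortical binding. A substantial second population with different affinities would tend to give shallow or incomplete curves, whereas these are complete with slopes near one. A minor contribution would not reverse the ranking.

With radioligand at its Kd, the Cheng-Prusoff denominator is 1 + 1 = 2. I therefore get apparent Ki values of 20 nM for A and 200 nM for B, so compound A has about tenfold higher affinity for the serotonin 2A receptor.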